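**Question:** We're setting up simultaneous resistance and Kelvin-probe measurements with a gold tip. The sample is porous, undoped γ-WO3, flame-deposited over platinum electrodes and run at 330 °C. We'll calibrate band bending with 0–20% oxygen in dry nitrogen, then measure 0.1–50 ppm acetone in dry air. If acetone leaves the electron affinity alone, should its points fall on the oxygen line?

**Best answer:** You're treating the behaviour of your reference as settled before measuring it. When an effect is defined as the departure from an assumed baseline, any fault in that baseline gets reported as the effect. Survival trials run into this by assuming that every untreated subject dies, so that natural survivors make an inert treatment look protective.

Your assumption is that oxygen alters only band bending, and your apparent treatment effect would be an affinity shift. You could find one, of either sign, even if acetone causes none. Using a slope factor m of 1 when it should be 1.35 manufactures a decrease of about 40 meV per decade of resistance drop.

In fact, you may have no oxygen line at all. On flame-made, undoped γ-WO3 at this temperature, the relation can be non-monotonic even in dry gas. Molecular oxygen altering surface dipoles is a possible explanation, though the evidence is thin. Acetone at constant oxygen can still be log-linear.

So plot R and φ against oxygen first, and keep the calibration only if both climb reversibly and ln R is straight against φ. Fit acetone by itself to ln(R/R_air) = Δφ/(mkT), where one resistance decade corresponds to 120m meV. A value near one fits depletion-controlled transport. If oxygen fails, show it unfitted and base your interpretation on the acetone slope.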